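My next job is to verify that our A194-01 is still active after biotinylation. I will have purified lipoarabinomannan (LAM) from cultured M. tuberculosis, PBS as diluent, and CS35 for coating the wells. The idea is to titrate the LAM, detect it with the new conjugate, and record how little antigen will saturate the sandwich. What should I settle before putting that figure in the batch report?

A quick titration of native LAM would overstate the antigen this conjugate needs, by roughly eight to ten times relative to deacylated LAM. I might then blame the biotinylation for something that belongs to the antigen.

I need two portions, one mock-treated and one deacylated in 0.25 N NaOH. I will try 37 °C for two hours, then neutralize, desalt and match their recovered carbohydrate. Each gets a twofold series from 12.5 ng/mL on CS35 wells, with conjugate at 250 ng/mL. Checking the treatment with CS35 on directly coated LAM would mislead me, since that signal drops sharply. If my curves overlap, I will recheck recovery and use HSQC NMR to see whether the acylated arabinose peak near 4.85 ppm (¹H) and 79.2 ppm (¹³C) has vanished.

I can defend writing that deacylation reduces the LAM needed for saturation, most plausibly by exposing epitopes. Writing that this excludes aggregate dispersal, or establishes a lower detection limit, would be overclaiming.

I will assess the conjugate on captured, deacylated LAM and name that preparation beside the figure.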